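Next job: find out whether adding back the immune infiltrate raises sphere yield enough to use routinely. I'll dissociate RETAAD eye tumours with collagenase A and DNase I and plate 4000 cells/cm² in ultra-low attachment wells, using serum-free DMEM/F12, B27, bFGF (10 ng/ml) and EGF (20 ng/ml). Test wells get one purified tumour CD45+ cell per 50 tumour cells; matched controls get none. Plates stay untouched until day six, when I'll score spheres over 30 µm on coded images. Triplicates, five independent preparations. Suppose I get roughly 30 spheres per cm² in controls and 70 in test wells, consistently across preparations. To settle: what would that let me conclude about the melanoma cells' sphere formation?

The obvious reading is that the infiltrate stimulates sphere formation by the melanoma cells. Yield rises from 30 to 70 spheres per cm², about 2.3-fold, or from 0.75% to 1.75% of tumour cells plated. Matched controls, coded scoring and agreement across five preparations make that a convincing difference.

What could undo it is the added cells forming countable objects themselves, since a clump of leukocytes might pass for a small sphere. For that to explain the result, they would have to supply 40 extra objects per cm². At 1:50, I am adding only 80 CD45+ cells per cm², which leaves two cells for each extra sphere. A cluster over 30 µm needs roughly ten macrophage-sized cells, or a few dozen lymphocytes. Even if every added cell survived and joined a cluster of just the right size, I would get only about eight objects per cm², and realistically far fewer.

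Could proliferation make up the shortfall? The whole added population would have to expand at least fivefold or so in six days, and stay in compact clusters. Tumour leukocytes are mostly differentiated cells that need signals such as M-CSF, GM-CSF or IL-2 to expand. This serum-free medium supplies EGF and bFGF, and sparse tumour cells are unlikely to provide enough cytokine to drive that much growth. A few leukocytes may end up inside tumour spheres, but they would contribute little of the total bulk.

The obvious reading therefore holds. Adding the CD45+ infiltrate a little more than doubles the number of melanoma spheres exceeding 30 µm by day six under these conditions. Whether it acts through survival, initiation or faster growth does not affect the practical decision, and a consistent gain of this size from so few added cells justifies using the add-back routinely to raise yield.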